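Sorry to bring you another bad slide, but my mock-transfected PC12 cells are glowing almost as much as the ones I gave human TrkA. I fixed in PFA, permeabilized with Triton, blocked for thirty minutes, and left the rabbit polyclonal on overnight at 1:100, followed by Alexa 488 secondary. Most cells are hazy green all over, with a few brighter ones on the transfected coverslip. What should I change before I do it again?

My best bet is too much primary, with those few brighter cells being your real transfectants. However, PC12 cells also express rat TrkA, which your polyclonal may recognize, so the mock may never be blank.

For the next run, I'd make these changes:

- Titrate the primary at 1:250, 1:500, 1:1,000 and 1:2,000 on both mock and transfected cells, and choose the best separation.
- Block for an hour in 5% serum from the secondary's host species, use the secondary at 1:1,000, and wash three times for ten minutes after each antibody.
- Include secondary-only and unstained coverslips. Signal only in the first implicates the secondary. If both glow, suspect autofluorescence, and use fresh 4% PFA for 10 to 15 minutes followed by 100 mM glycine, or switch to Alexa 647.
- Set exposure on the brightest transfected cells and keep it and the display range fixed, since autoscaling makes mocks look bright.

If both controls are dark and dilution improves the contrast, it was excess primary. Persistent membrane or punctate staining in the mock suggests endogenous TrkA. In that case, use an antibody verified not to recognize rat TrkA, or stain for a tag on your construct.

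Cotransfecting a little mCherry will show whether the bright cells are the transfected ones. PC12 cells often transfect poorly, so having only a few is normal.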